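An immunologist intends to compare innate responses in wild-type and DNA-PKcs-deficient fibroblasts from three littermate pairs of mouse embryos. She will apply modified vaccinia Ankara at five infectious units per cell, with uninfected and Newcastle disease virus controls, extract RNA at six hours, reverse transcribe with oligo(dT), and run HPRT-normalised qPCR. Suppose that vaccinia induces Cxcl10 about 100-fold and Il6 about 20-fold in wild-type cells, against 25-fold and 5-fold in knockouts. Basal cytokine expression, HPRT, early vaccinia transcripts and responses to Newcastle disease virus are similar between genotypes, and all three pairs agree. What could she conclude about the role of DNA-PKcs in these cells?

Vaccinia transcribes its early genes from incoming cores once they reach the cytoplasm, so early transcripts report how much virus has entered. Poorer infection could mimic a sensing defect, but a shortfall large enough to cut cytokine induction fourfold should also lower those transcripts, and they are similar. Matching basal expression and HPRT exclude a normalisation artefact, while the normal response to Newcastle disease virus, an RNA virus, shows that the knockouts can still induce these genes.

She can conclude that DNA-PKcs is needed for full Cxcl10 and Il6 induction by modified vaccinia Ankara in these fibroblasts, consistent with a role in sensing viral DNA. About a quarter of the response persists without it.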